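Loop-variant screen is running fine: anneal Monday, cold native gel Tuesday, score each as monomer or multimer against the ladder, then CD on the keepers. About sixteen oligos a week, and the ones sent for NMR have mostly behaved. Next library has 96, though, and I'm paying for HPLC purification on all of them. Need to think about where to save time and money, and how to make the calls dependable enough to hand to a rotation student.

I'll order the 96 desalted, in a plate with mass checks, and save HPLC for NMR candidates.

1. First I'll compare desalted and HPLC versions of six known oligos to check that the calls agree.
2. I'll anneal everything in a thermocycler at one concentration and run batches of 24, with known monomer and multimer controls on every gel.
3. The student will score mobility and main-band percentage, starting with 90% as the cutoff for a single species, after practising blind on old gels.
4. Loop topology alone can slow a two-tetrad monomer until it runs among multimers, so my ladder could be rejecting good monomers, and NMR only tests my keepers. I'll label single slow bands "uncertain" and check several by SEC-MALS or melts at gel concentration and tenfold higher before fixing the rules. Hysteresis or a concentration-dependent melting temperature suggests multimers. For two-tetrad designs, so do imino NMR signals surviving overnight in D2O, though NMR concentrations can create multimers absent from my gel.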